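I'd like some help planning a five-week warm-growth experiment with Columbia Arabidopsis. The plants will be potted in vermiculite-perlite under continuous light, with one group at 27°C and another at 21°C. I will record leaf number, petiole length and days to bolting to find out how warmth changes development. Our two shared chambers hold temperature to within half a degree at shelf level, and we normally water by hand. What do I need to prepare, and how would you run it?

Your usual chamber settings and watering will do. Long warm experiments call for special humidity when pots spend weeks above about 32°C, where anecdote indicates that Columbia needs roughly 80% relative humidity or more to go on growing. Your warm plants will stay more than four degrees below that range, and Columbia grows readily at 27°C. You have no reason to buy a humidifier or spend five weeks on a preliminary watering comparison.

Here is how I would run it.

1. Stratify seed from a single batch for three days at 4°C so that germination is even.
2. Fill the pots with equal amounts of mix, sow them, and raise all the seedlings together for a week at 21°C. Thin to one per pot.
3. Assign the pots to the two temperatures at random. About twenty per group is a practical starting number.
4. Match the light intensity at rosette height, because light also affects petiole length and flowering. Leave a temperature logger on each shelf.
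5. Water and feed as you normally do. Look at the pots daily, since the warmer ones may need water sooner, and rotate the trays twice a week.
6. Count leaves twice a week, and photograph the plants beside a ruler. Measure the petiole of the same numbered leaf on every plant once it has finished expanding.
7. Define bolting beforehand, for example as a stem 1 cm tall. Check for it daily, and record the rosette leaf number on that date.
8. Repeat the experiment with the chamber temperatures swapped, so that a quirk of one chamber isn't mistaken for an effect of warmth.

Expect longer petioles and earlier flowering at 27°C, both of which are normal responses to warmth. Book the chambers with their present humidity settings and start stratifying the seed.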